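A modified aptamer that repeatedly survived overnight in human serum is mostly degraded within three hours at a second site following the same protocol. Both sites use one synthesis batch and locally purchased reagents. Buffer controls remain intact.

The locally bought serum is the likeliest cause. Nuclease activity varies with lot and handling, enough to shift a modified aptamer's half-life tenfold or more, so both results may be right. Check whether the first site's was heat-inactivated or derived from plasma, and whether the second's is really human.

Swap frozen aliquots and run both sera at both sites for 0, 5, 15 and 30 minutes and 1, 3 and 24 hours. Include a chemically similar clinical benchmark, such as pegaptanib's oligonucleotide for modified RNA, matching your PEG status. Unmodified RNA degrades too quickly to rank sera. If degradation follows the serum, share aliquots of the more active lot. If it follows the site, swap diluents and stop reagents next, because magnesium or EDTA differences and incomplete quenching can change degradation without affecting buffer controls.

Confirm in fresh serum from several donors, without heat inactivation, and quote each half-life separately. Harsh serum can destroy even useful aptamers, so consider redesign if yours is reproducibly worse than the benchmark or too short-lived in ordinary sera.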